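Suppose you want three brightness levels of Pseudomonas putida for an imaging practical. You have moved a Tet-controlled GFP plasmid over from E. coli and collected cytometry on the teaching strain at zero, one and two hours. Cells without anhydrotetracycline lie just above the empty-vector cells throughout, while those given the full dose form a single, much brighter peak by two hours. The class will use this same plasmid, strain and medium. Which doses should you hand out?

The usual approach is to titrate the inducer and read doses off the curve. Its weakness after a change of host is that it takes regulation for granted. A TetR/PtetA cassette that is well controlled in E. coli can be nearly fully on in uninduced P. putida, even on a low-copy vector. With that cassette on pSEVA221 in an EM42 derivative, you would expect induction of about 1-fold. Support for this is limited, and laboratories get mixed results even from designs sharing the name, so always judge the actual construct in the actual strain.

Look at what we already have, however. Our untreated cells are nearly as dark as the empty vector, and our treated cells form a separate peak. Those observations come from the very plasmid, strain and medium the class will use. Repression works here, and we can titrate as normal.

First, grow a culture to exponential phase and divide it among tubes. Leave one without inducer, give one the full dose, and cover the range below that with twofold dilutions. Keep the solvent concentration equal, and shade the tubes because anhydrotetracycline is sensitive to light.

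Second, incubate for two hours with an empty-vector culture alongside, and measure everything with the same cytometer settings.

Third, subtract the empty-vector median from each sample's median and plot the difference against dose. If you want fold induction as well, calculate (induced − empty)/(uninduced − empty).

Fourth, choose one dose low on the rising part of the curve, one near its middle and one at the plateau. Inspect their histograms, since you want each culture to be reasonably uniform and distinguishable from its neighbours.

Finally, repeat those three doses with fresh cultures and view them on the classroom microscope at a fixed exposure. If the levels are easy to tell apart, write those concentrations on the handout.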